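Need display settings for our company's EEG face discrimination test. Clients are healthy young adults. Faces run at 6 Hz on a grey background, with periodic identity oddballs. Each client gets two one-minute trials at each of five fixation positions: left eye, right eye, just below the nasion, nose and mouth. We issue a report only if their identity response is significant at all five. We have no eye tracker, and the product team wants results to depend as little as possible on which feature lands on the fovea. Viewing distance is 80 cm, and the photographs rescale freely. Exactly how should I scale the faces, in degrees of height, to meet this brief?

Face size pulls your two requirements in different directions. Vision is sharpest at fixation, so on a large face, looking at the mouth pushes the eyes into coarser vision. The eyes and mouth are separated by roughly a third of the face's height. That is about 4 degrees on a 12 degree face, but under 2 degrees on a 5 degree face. So far this assumes that distance from the fovea is what makes a position fail. A position can also fail because the whole face gives too weak an identity response, and shrinking could cause that at all five together. Your reporting rule magnifies modest losses. Treating the tests as independent, a 90 percent pass rate at each gives reports to about 59 percent of clients, while 75 percent gives only 24. Real results are correlated, which softens the drop, but signal strength still deserves priority.

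The arithmetic does not tell you how big is big enough. That has to be measured, and the limited experimental evidence suggests this: detection usually stops improving near 7 degrees, and 5 degrees is already small enough for most people to fail somewhere. Nor does shrinking reliably erase individual fixation preferences. You could see the signal loss by recording the same volunteers at 5 and 8 degrees.

Make the faces 8 degrees tall, or 11.2 cm at your viewing distance, throughout. This should put detection near its plateau and limit the risk of withheld reports, though it will not eliminate them.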